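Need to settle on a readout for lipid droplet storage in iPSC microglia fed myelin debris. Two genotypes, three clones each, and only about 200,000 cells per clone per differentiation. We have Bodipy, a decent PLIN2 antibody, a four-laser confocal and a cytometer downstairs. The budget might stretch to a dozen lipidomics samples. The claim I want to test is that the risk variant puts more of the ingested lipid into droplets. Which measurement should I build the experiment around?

Build it around confocal measurement of PLIN2-ringed, Bodipy-positive droplet volume per cell, normalised to myelin uptake. Bodipy alone, including by flow, also detects undigested myelin, and without normalisation you could mistake greater eating for greater storage.

Add a LAMP-2 antibody, since PLIN2 can appear to ring endolysosomal lipid in some loaded macrophages. That may not hold in microglia, so check single slices from both genotypes and score LAMP-2-ringed deposits separately from droplets.

Plate about 15,000 cells per well in 96-well imaging plates. Pulse with roughly 10 to 20 µg/mL myelin for four hours, wash, and fix at 0, 24 and 48 hours. Take uptake from time-zero wells fed dye-labelled myelin, leaving the rest unlabelled to free a channel. Permeabilise with saponin to preserve droplets and include unfed wells. Run three differentiations, treating clones as your biological replicates.

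An ACAT inhibitor control will show whether the droplets depend on cholesterol esterification. Save lipidomics for confirmation (six clones, fed and unfed), checking the facility's minimum input first. Proving that the lipid came from myelin would need a tracer, such as deuterated cholesterol incorporated into the debris.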